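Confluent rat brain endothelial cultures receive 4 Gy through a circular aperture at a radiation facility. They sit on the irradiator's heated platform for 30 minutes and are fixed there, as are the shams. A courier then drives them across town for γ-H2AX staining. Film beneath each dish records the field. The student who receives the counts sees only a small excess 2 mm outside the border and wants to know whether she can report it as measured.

**1. When can a journey distort this kind of measurement?**

It can do so when living cultures are moved between partial irradiation and fixation. Cells seem to pass on and regenerate the bystander signal, and stirring the medium probably dilutes the local messengers involved. Limited evidence suggests that distant damage then comes out too low.

**2. Could the courier have reduced the excess here?**

No. The cells were fixed on the platform where they were irradiated, so the whole response developed in undisturbed medium. By the time the van left, signalling had ended and the γ-H2AX was fixed in place. She needs neither a transport comparison nor a warning about underestimation.

**3. How should she analyse the counts?**

She should proceed as usual. She locates the border from the film, groups nuclei by distance from it and calculates 100 × positive nuclei / total nuclei in each group. She then subtracts the matching sham percentage and reports the excess, with its uncertainty across independent cultures, as the response at 30 minutes.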